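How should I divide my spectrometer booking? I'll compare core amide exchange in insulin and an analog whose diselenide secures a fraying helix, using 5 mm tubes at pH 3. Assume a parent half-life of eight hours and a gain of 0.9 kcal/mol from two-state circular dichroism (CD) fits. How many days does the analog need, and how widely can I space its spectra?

Before booking, notice that your energy comes from a model that disallows partial unfolding. Forbid something real, and another parameter has to account for it. Livestock geneticists face this too: forcing the residual noise in DNA-based predictions to zero should make their correlation with the trait look too weak.

Here, reduced fraying probably passes for global stability. You'd plan around a 37-hour half-life and sample too sparsely during the actual decay.

CD can badly overestimate the core's gain from such a modification, so plan for nearly equal rates. Give both proteins identical schedules, dense from 2 to 24 hours, plus a few late points because the evidence is slim. Resolving a 1.3-fold difference needs about 5% precision. Reserve the opening minutes for one-dimensional spectra, looking for bigger changes around the diselenide.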